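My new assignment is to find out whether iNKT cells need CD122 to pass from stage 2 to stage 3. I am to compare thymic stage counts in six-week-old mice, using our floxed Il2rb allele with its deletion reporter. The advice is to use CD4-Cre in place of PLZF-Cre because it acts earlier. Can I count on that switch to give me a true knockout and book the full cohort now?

No, I can't. CD4-Cre is a sensible first choice because it is active by the double-positive stage, before PLZF comes on. That doesn't establish that it will clear CD122 in time from my cells.

What I can count on is the behavior of the PLZF-Cre cross. Deletion is scarce at stage 0, builds through stage 3 and never becomes complete. Deleted mature cells still carry some receptor, and the populations are normal, unlike the depleted ones in germline knockouts. Breeding that cross just to see normal counts wouldn't answer my question.

So I'll start with a small CD4-Cre pilot.

First, I'll stain conditional and Cre-negative littermate thymocytes together, gating on CD1d tetramer and TCRβ. CD24, CD44 and NK1.1 will separate the four stages. Stage 0 is rare, so I need plenty of events.

Second, I'll include CD122 and a background control for that channel.

Third, I'll record the reporter-positive fraction at each stage and compare CD122 on deleted and undeleted cells within each mouse. The reporter alone tells me only about recombination.

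Fourth, I'll turn the intensities into residual protein: (deleted − background) / (stage-matched control − background). Where control cells barely exceed background, that ratio will be unstable, so I'll also need to see that the receptor fails to appear as it rises in controls. I'll inspect the histograms for a positive minority as well.

If nearly all cells lack CD122 going into the transition, I'll book the cohort, add Cre-only controls and read it as a knockout for that step. If receptor remains, normal counts would tell me only that the cells cope with that reduction. In that case I'll try mixed chimeras with congenically marked knockout and wild-type marrow, and compare the two donors' progress to stage 3 within each host.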